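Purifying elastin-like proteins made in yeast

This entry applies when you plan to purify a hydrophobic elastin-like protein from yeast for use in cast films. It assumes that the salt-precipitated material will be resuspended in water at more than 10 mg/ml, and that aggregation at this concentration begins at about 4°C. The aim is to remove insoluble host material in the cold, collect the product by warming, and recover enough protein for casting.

The onset of aggregation marks the start of a temperature range, so most of the protein may still be recoverable from a cold supernatant. In a similar ELP from bacterial inclusion bodies, losses to the pellet increase with spin time. Treat that as a risk for yeast material and test it on each new construct.

1. Chill the rotor in advance, because warming near the transition creates more particles.
2. Start with 2 minutes at 4°C and 17,000 g. A routine long spin gives any aggregated product more time to settle with the debris.
3. Spin a matched aliquot for your usual time, and measure both sample temperatures. Improve cooling if either has warmed.
4. Save the pellets and run them beside volume-matched supernatants on a gel. This reveals both lost product and any penalty in purity.
5. Give the later warm spin its full length, since its purpose is to sediment the product.

If the long spin pellets negligible ELP, keep it. Otherwise, adopt the shortest time that gives adequate purity.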